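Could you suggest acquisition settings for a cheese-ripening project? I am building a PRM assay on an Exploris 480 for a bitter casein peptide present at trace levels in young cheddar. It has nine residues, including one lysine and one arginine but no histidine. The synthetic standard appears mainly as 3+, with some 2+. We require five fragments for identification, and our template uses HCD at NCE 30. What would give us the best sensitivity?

Try the 3+ ion near NCE 15. Its charge exceeds its Arg, Lys and His count of two, and the spare proton probably promotes cleavage at little energy. The 2+ ion may prefer about ten units more, although that gap varies. Needing five fragments is no reason to choose the twenties, because several can already be abundant in the mid-teens.

To check, infuse your standard and sweep NCE 4 to 42 in steps of 2, averaging five randomly ordered scans per setting. Among sequence fragments of at least three residues, maximize the fifth strongest one's absolute intensity.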